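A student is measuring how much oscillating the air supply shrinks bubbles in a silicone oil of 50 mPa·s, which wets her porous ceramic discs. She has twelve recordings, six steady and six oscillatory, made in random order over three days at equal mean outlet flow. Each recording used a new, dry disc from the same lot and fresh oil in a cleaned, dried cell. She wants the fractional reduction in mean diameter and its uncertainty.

Write each recording's number-mean diameter as

d = mode mean + drift + history + scatter.

The history term arises when a diffuser in a viscous, wetting liquid returns to steady flow after oscillation. Reverse pulses probably pull liquid into its pores, and subsequent steady bubbles come out smaller by a fraction c. With true steady and oscillatory means S and O, the apparent reduction becomes

1 − O/[S(1 − c)],

which is too low whenever c is positive. A reused diffuser would therefore need all its steady recordings made first.

Here, every recording began with a new, dry disc and fresh oil. No disc used for steady flow had experienced oscillation, so c = 0. Disc differences enter the scatter, and random order guards against drift as usual.

She should use all twelve recordings. Averaging the six steady means gives S, averaging the other six gives O, and the reduction is R = 1 − O/S. Because the groups are independent, ordinary propagation of their standard errors gives

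SE(R) ≈ (O/S) × √[(SE(O)/O)² + (SE(S)/S)²].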